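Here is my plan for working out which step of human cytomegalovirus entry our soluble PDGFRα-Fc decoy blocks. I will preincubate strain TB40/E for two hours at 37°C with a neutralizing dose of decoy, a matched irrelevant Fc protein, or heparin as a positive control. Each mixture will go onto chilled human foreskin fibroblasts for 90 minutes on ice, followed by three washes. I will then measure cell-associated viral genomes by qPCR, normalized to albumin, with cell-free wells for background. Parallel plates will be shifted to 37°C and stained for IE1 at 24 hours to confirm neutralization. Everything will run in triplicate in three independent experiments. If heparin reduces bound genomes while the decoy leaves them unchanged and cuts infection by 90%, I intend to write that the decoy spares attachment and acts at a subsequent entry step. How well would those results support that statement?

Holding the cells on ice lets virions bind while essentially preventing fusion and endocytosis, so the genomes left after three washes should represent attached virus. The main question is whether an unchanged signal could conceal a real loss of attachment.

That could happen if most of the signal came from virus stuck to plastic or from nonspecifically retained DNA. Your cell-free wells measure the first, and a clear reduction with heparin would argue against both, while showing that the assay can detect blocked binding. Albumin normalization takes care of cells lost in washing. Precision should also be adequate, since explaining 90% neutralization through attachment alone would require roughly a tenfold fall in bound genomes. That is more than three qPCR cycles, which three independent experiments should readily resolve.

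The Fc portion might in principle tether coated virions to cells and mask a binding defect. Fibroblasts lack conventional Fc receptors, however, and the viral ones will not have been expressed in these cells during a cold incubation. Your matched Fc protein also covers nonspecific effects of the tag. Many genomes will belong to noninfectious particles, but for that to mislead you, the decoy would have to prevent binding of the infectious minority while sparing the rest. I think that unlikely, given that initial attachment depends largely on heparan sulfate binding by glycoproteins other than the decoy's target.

That reliance on heparan sulfate raises a harder question, though. Is initial tethering all that you are measuring? Firmer attachment through protein receptors may develop poorly on ice, and that is the interaction a receptor decoy is most likely to disturb. Coated virions could bind normally in the cold and then be retained less well once warmed. Your genomes are counted before warming and your IE1 long afterward, so any such loss would be wrongly assigned to a later entry step. Heparin would work as expected either way.

I would not yet write that the decoy spares attachment. Add a short binding arm at 37°C with decoy and control Fc, and measure total cell-associated genomes without stripping surface virus. Alongside it, image particles with separate capsid and envelope labels to find what fraction has penetrated. A drop in the warm total would point to an attachment effect even if penetration also falls. Until then, say only that the decoy neutralizes without reducing binding on ice.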